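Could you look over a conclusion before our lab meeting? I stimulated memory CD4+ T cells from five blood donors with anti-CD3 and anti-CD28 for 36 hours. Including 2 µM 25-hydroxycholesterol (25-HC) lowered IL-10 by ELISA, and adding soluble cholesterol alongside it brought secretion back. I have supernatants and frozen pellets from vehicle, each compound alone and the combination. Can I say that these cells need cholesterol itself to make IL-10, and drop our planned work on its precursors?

Soluble cholesterol given with 25-HC can restore SREBP-2 target transcripts, although textbook feedback predicts continued repression. Your rescued cells may therefore no longer be inhibited, so keep the precursor work for now.

Start with the pellets, above all the combination. Run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7 in all four conditions. Subtract reference Ct from target Ct to get ΔCt, calculate 2^(−ΔCt), and divide by the same donor's vehicle value.

If the combination leaves these genes repressed, cholesterol probably bypassed the block, though you should measure cellular cholesterol before claiming depletion. If expression returns, your ELISA cannot separate cholesterol supply from resumed synthesis or neutralisation of 25-HC. Tell the meeting that cholesterol counteracted 25-HC and that IL-10 tracked expression of the biosynthesis pathway.

Next, titrate atorvastatin around 5 µM, with and without 250 µM mevalonate. Suppression that mevalonate reverses would independently support a need for pathway activity. Any statement about synthesis rates will have to wait for isotope tracing.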